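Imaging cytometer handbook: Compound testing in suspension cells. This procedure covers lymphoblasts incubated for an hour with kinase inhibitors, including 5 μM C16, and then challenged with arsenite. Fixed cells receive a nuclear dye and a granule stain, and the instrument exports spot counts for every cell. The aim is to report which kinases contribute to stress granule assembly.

Spot counts alone could wrongly credit PKR. Whichever kinase arsenite uses, this C16 exposure can erase most granules with eIF2α phosphorylation intact.

1. Stain HuR in stressed and unstressed aliquots, because C16, like actinomycin D, shifts HuR and TIA-1 into the cytoplasm.
2. Calculate mean nuclear over mean cytoplasmic HuR per cell, since a fall below vehicle reveals relocation.
3. Count endogenous YB-1 spots, whose background is steadier.
4. Measure phospho-eIF2α, because persistence places the block downstream or alongside.
5. Verify targets genetically, since relocation is only a correlate, established in one epithelial line.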